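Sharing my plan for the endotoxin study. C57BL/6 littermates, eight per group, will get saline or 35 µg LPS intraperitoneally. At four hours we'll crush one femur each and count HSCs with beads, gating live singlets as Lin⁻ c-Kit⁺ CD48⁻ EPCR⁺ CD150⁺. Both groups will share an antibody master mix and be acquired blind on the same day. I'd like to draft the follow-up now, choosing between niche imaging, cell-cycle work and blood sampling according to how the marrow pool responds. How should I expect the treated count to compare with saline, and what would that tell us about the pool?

Could the pool really change much in four hours? Quiescent HSCs need far longer to divide, so expansion is implausible. Some could die or leave the marrow, but I would expect modest losses this early.

Could handling create a gap? Littermates, beads, a shared mix and blind acquisition make that unlikely. Crushing also avoids enzymatic damage to epitopes.

But does the gate catch the same cells in both groups? That requires the markers to hold steady under LPS. Leaving out Sca-1 avoids its familiar inflammatory rise. Surface c-Kit can dip, though a generous gate should retain most of these bright cells. EPCR worries me more. It is cleaved by ADAM17, which inflammatory signals activate quickly. Inflammation also lowers its expression on endothelium. HSCs can shed EPCR, and they respond to both LPS and TNF. So I infer that many could turn EPCR negative within four hours while sitting exactly where they were. Saline cells would keep the marker, and beads cannot correct for that.

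What would this do to the follow-up? A low count would look like exit or death. It could send you to blood sampling or niche imaging in search of cells that never left.

Can the same samples separate these readings? Largely, yes. I would also count Lin⁻ c-Kit⁺ CD48⁻ CD150⁺ cells without requiring EPCR, and view EPCR intensity within them. That gate is less pure. Still, a steady total with a matching gain in EPCR negative cells would favor marker loss.

I expect the treated count to fall below saline, possibly sharply, with the actual pool largely intact. I'm fairly confident of the direction and less sure of the size. The drop alone would not show depletion. Add the count without EPCR, and choose the follow-up only after seeing it.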